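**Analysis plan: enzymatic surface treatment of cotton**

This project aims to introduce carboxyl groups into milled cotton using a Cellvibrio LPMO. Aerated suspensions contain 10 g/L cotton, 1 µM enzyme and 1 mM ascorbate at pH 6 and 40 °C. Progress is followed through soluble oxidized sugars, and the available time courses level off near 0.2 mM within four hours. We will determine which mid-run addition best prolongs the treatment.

Flat time courses arise when active enzyme, reductant or accessible substrate runs short, and the curve alone cannot distinguish these causes. At roughly one ascorbate per cleavage, our soluble products account for a fifth of the supply. Bound products and side reactions add to that, but reductant may remain. Automatically replenishing it alongside the enzyme could depress the yield, probably through peroxide damage.

Stalled suspensions will therefore receive enzyme only, ascorbate only, both, cotton with ascorbate, or no supplement, at starting doses. After 20 hours, filtrates will be digested with endoglucanase, and oxidized dimers and trimers will be quantified by chromatography. Gain is defined as dilution-corrected product minus product in the unsupplemented control.

A gain from enzyme only, with none from the enzyme-free treatments, will be read as inactivation. The primary contrast will be the combined addition minus enzyme only, and ascorbate will enter the protocol only if that difference is positive. Evidence for enzyme-only restarts covers few enzymes and may not transfer to cotton, so this contrast will govern our choice and be repeated before each later addition.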